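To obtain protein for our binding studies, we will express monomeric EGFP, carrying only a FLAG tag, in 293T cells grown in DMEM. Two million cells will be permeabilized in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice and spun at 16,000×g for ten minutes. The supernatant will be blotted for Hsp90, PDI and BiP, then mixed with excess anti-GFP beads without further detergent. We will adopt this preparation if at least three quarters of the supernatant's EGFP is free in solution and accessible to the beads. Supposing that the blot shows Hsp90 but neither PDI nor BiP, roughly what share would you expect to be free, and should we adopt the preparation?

We should ask what could hold EGFP in that supernatant while keeping it from the beads. The protein itself offers little, since it is small, soluble and monomeric, with no signal peptide or membrane anchor. FLAG adds a short acidic stretch that should neither send it into an organelle nor cover the surface the beads recognize. Large aggregates from overexpression would mostly pellet and so drop out of the fraction we are judging.

Digitonin deserves more thought, because it binds cholesterol and its effect depends on the amount per cell. We are supplying 10 µg to two million cells, which might leave some unopened. Those cells would pellet with their EGFP, though, costing us yield without changing the free share. Nor should this little detergent unfold EGFP or disturb antibody binding.

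Could we be making sealed packets of cytosol? Our spin will leave small vesicles in suspension, and the blot cannot exclude them, because Hsp90 could be inside them and plasma membrane vesicles need not carry PDI or BiP. But we have to consider the quantities. To fail our criterion, vesicles would need to enclose more than a quarter of the recovered EGFP. Ten minutes on ice without shearing gives little opportunity for that, large blebs would pellet, and the cholesterol-rich membranes involved are the very ones digitonin perforates. With no targeting sequence to concentrate EGFP inside them, their tiny combined volume should hold very little.

Carryover from the DMEM could bring some shed vesicles, along with riboflavin fluorescence and any serum proteins, but these would hardly compete with the cytosol of two million cells or block excess specific beads. Hsp90 without the two ER proteins therefore fits the straightforward reading of selective cytosolic release.

We should expect about 95% or more of the supernatant's EGFP to be free and accessible to the beads. That figure is an estimate, but we can be very confident of clearing three quarters, so let's adopt the preparation as it stands.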